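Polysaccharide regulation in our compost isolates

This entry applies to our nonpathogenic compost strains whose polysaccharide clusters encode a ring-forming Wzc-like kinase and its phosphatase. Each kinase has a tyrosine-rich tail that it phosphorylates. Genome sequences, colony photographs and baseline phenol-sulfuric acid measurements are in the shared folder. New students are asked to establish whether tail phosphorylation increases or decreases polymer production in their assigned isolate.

1. Leave the tail unchanged. Its tyrosine hydroxyls may bind adjacent subunits, so phenylalanine replacements can copy the disruption caused by phosphate and reverse your interpretation.

2. Mutate the Walker A lysine to alanine. A gene deletion would also remove any structural role in export.

3. Delete the phosphatase, alone and with that mutation. The single deletion raises phosphorylation. The double should match the inactive kinase if the phosphatase simply counteracts it.

4. Assay polymer alongside the parent, since photographs can miss increases. Higher output without kinase activity and lower output without phosphatase indicate inhibition. The opposite indicates stimulation, though other kinase targets could contribute either way.

5. Blot for kinase and phosphotyrosine, because inactive protein may be scarce. Judge inactivation in the phosphatase-free pair, where phosphate persists.

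6. Map tail residues last, accepting substitutions as unphosphorylated mimics only when they match the inactive kinase. The contact explanation rests on indirect evidence, so investigate disagreements by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, because the kinase may purify already phosphorylated.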